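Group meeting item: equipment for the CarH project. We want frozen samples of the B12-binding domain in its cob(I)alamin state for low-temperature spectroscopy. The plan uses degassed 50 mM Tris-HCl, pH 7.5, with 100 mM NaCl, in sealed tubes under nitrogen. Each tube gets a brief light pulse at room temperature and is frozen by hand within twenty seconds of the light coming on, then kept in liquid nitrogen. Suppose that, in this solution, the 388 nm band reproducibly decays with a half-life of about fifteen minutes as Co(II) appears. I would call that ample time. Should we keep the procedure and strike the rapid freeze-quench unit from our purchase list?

With a fifteen-minute half-life, twenty seconds costs about 1.5 percent of the cob(I)alamin, and even a full minute costs under 5 percent. Decay in the liquid is therefore no argument for millisecond quenching. What matters is whether that measurement misses something between illumination and the frozen sample.

One possibility is that the 388 nm band belongs to another species, but a strong band there is characteristic of Co(I), and its loss as Co(II) appears fits that assignment. Another is freezing before the state has formed. I would expect the steps after light absorption to take seconds or less at room temperature, and any lag would call for waiting longer, which a faster quench would not help. Incomplete photolysis would likewise be a matter of light dose.

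Oxygen destroys Co(I) readily, but your tubes are degassed and sealed, and the reproducible lifetime already reflects residual oxidants in this solution. Once the sample is in liquid nitrogen, diffusion and further oxidation should be negligible.

Freezing itself deserves the closest look, because growing ice concentrates solutes and can shift the pH. Acidification would favour oxidation of Co(I), which would worry me in sodium phosphate, where selective crystallisation can lower the pH by several units. Tris instead becomes more alkaline on cooling, which should if anything protect against proton-driven oxidation. The salt will concentrate too, but only briefly and at falling temperature, and I see no specific route by which that would consume much Co(I).

I am fairly confident that hand freezing will preserve nearly all the cob(I)alamin you generate. Keep the procedure and strike the rapid freeze-quench unit from the list.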